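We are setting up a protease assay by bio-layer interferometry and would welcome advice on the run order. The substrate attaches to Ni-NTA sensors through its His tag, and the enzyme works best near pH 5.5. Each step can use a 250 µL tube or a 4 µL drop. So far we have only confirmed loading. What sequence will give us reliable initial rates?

Wash the loaded sensor in a tube for 60 seconds, wash it in a fresh drop for 30 seconds, and then replace that drop with protease in identical buffer. Measure the early downward slope, subtracting only a blank recorded in a drop.

Staying in tubes overstates activity, because acid weakens tag binding and uncut substrate escapes. In drops that net loss essentially stops, so expect a level baseline once the transfer shift settles. This has had limited testing, so confirm it with buffer alone, and keep drops under about five minutes.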